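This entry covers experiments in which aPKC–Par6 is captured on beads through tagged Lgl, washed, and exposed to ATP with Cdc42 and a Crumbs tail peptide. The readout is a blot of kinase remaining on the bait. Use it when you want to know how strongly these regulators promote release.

1. **Restore the ADP-bound state first.** Incubate beads with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2. Isolated complexes behave as mostly empty, so ATP alone would free roughly four-fifths within minutes, bypassing the slow ADP departure that regulators appear to accelerate. Try 10–15 minutes and leave the ADP in, verifying both choices.
2. **Work at 16 °C.** This keeps release measurable, although cooling cannot replace loading.
3. **Take time zero, then start.** Add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, then immediately 100 µM ATP. Long, warm regulator preincubations dissociate the complex prematurely.
4. **Sample at 2.5, 5, 10 and 15 minutes.** Separate beads immediately to stop the reaction, wash once and add loading buffer.
5. **Compare early slopes with ATP alone.** Normalize kinase-to-bait ratios to time zero to correct for bead recovery.
6. **Check ATP alone with and without loading.** Occupancy is inferred and may vary between preparations. If a fast drop persists, load longer or raise ADP.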